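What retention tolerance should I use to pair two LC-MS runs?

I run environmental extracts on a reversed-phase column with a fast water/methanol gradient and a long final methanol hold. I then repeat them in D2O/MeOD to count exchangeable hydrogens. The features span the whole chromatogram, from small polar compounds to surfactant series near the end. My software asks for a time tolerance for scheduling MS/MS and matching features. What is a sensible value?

Retention carries over well to deuterated eluents during a fast gradient, but it may not during the isocratic hold. Surfactants with one polar head and a long apolar tail that normally elute there can turn up as sharper peaks up to around 10 min early. No single tolerance serves both groups.

For gradient features, begin with ±0.4 min. For every hold feature, acquire and match from two minutes before the gradient ends until after its usual time, as not all of them shift. Check the three minutes following the gradient first. If a feature looks lost, go back through those full scans before making the run longer.

With n exchangeable hydrogens, target the normal m/z plus (n+1) × 1.00628 in positive mode or (n−1) × 1.00628 in negative mode. Within the wide window, rely on accurate mass, matching fragments and homologues that move together.

Support for this is limited to one laboratory and mostly anionic surfactants. Plot your own standards' times in both eluents, including late surfactants, and then tighten each region separately.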